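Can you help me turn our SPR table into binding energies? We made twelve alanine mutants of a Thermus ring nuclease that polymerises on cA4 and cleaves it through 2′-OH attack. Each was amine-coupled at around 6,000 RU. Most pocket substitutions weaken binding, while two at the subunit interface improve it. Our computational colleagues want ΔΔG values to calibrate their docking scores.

Hold the conversion until you have separated binding from catalysis. At that loading, neighbouring subunits may assemble and cleave cA4, and product departure gets fitted as dissociation. KD can come out tens of times too high, with no evident gain from stacking. Your improved mutants may simply cut more slowly.

1. Obtain fully 2′-fluoro cA4 and verify by HPLC that the enzyme leaves it intact.
2. Couple wild type at six concentrations, halving from 1 µM to about 30 nM, and run both ligands on each surface.
3. Plot the 1:1 KD against immobilised RU. A native value that drops with loading while the analogue holds steady points to turnover. The native plateau is your intrinsic KD, and the analogue should agree.
4. Measure every variant with the analogue, then calculate ΔΔG = RT ln(KD,mutant/KD,wild type), using analogue values throughout.

Include the interface mutants even if light scattering calls them monomeric, because they may still assemble briefly and cleave. Don't rescue the old table with a common divisor. The evidence covers only one protein, and each mutation can change the bias.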